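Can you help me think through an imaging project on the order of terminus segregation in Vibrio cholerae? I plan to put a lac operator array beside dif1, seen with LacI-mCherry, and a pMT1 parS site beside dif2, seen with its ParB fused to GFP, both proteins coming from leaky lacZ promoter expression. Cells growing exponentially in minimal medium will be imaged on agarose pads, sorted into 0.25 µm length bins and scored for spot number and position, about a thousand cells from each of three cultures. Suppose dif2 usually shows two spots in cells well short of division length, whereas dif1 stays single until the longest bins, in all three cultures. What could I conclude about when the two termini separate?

I picture a freshly replicated dif1 locus, with both copies becoming coated in LacI-mCherry while the dif2 copies gather ParB-GFP. Could the tags set the order? Tightly bound LacI can stall forks or hold sister arrays together, and ParB clusters can also stick to each other. To create this result, LacI would have to hold dif1 together for a sizeable part of the cell cycle, in most cells, and then release it just before division. Strong effects of that kind mainly accompany high expression, and tend to bring filaments and abnormal foci. With leaky expression and normally dividing cells, I would expect a much smaller delay. Any stickiness from ParB would postpone dif2 separation and so shrink the observed gap. A dif1 that stays at midcell until septation also fits the normal handling of a terminus by MatP and FtsK.

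Next I follow the cell from the flask onto the pad, where it may cool and run short of oxygen. Could it carry on segregating while it stops elongating, and land in a misleading length bin? A few minutes on a pad made with the same medium is a small fraction of a minimal-medium generation. Both loci are also read in the same cell, so an error in its length cannot reverse their order. With prompt imaging, I would not expect this to matter.

I would conclude that the chromosome II sister termini usually separate first, well before division, while the chromosome I termini stay together until around septation. Cells with two dif2 spots and one dif1 spot show that order directly. A single spot can mean either an unreplicated locus or unresolved sisters, so the result dates visible separation, without establishing replication timing or physical cohesion. Swapping the tags would be useful confirmation, and I would expect the order to hold.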